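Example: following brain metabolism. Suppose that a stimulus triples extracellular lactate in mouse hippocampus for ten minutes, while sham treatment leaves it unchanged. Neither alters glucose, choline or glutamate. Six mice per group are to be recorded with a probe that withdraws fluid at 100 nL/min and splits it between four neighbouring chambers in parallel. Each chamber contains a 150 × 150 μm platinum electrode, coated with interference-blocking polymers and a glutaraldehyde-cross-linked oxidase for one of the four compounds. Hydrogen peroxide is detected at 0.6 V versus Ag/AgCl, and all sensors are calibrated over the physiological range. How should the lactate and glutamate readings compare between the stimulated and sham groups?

The main thing to consider is that all four sensors report the same molecule, hydrogen peroxide. The blocking polymers must let it through, so any that strayed from the lactate chamber would be read as glutamate. Because lactate is far more abundant than extracellular glutamate, even a small fractional leak could matter.

With parallel chambers, however, the flow carries peroxide from each sensor towards the outlet. To reach a neighbour, it would have to diffuse upstream to the branch point, or backwards from where the streams rejoin. Each chamber receives about 25 nL/min. Assuming a cross-section of roughly 200 × 50 μm, the fluid moves at about 40 μm/s. Peroxide has a diffusion coefficient of roughly 1,500 μm²/s, so its concentration falls by a factor of e for about every 40 μm against the flow. Half a millimetre of connecting channel would attenuate it by around a hundred thousand times or more, and narrower channels would do better still. Appreciable cross-talk would need a stalled flow or almost no separation between chambers, and nothing you describe suggests either.

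The other consideration is whether tripled lactate pushes the sensor towards enzyme saturation or oxygen limitation. That would compress the rise, but it would not erase it, and your calibration will show any curvature provided that it extends to the stimulated concentration. Oxygen consumed in the lactate chamber is also not taken from the glutamate sensor, which receives its own fresh stream.

You should therefore see lactate rise to about three times baseline in the stimulated mice for roughly ten minutes, with a delay and some rounding of the edges from transit through the probe, while it stays flat in the shams. Glutamate should remain at baseline in both groups, with no difference between them.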